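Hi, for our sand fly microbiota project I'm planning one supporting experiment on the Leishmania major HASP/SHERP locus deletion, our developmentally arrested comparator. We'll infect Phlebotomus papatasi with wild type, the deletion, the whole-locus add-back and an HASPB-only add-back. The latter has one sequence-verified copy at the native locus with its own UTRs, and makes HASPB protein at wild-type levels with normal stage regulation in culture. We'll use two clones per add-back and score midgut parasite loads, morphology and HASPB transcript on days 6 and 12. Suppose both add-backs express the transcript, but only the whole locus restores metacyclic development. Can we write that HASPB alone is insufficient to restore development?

To call HASPB insufficient, I need it to have been present in the right amount when development failed. The whole-locus rescue shows that the deletion's defect is reversible and that the flies support metacyclogenesis. Two clones make a clonal accident unlikely, and a single verified copy at the native locus removes the usual worries about mutation, copy number and insertion site. Parasite loads will help me distinguish poor survival from arrested differentiation.

That leaves the evidence for expression, which is protein in culture and transcript in the fly. Leishmania transcribes its genes polycistronically and regulates them largely through RNA stability, translation and protein turnover, so transcript is a weak guarantee of protein. The native UTRs and normal stage regulation in culture are reassuring, but differentiation in a flask does not reproduce the signals in a midgut. This copy also lacks its usual neighbours, whose sequences or products might influence its expression in the vector.

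The proposed result therefore has two plausible readings. HASPB protein could be made in the fly and fail to rescue without the other genes, or this construct could fail to make enough protein there. None of the planned measurements separates them, and only the first supports the sentence. Although this is a supporting experiment, the claim would still concern what the protein can do.

The flies are already being dissected, so I would stain midgut parasites from days 6 and 12 for HASPB, comparing all four lines at matched morphological stages where possible. Comparable protein in the HASPB-only and whole-locus parasites would support insufficiency. Weak or absent staining would leave the question open, since it could be either a cause or a consequence of arrest.

On transcript alone, there is a real risk of mistaking failed expression for insufficiency. Unless the staining confirms the protein in the fly, I would write only that the HASPB-only construct did not restore metacyclic development.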